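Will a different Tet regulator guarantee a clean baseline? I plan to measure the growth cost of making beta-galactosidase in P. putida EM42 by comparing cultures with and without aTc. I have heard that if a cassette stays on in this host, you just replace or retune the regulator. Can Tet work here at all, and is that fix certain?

Yes, some Tet designs are inducible in P. putida, though performance differs from lab to lab. No, the fix isn't certain. One TetR/PtetA cassette that switches in E. coli is effectively always on in EM42-derived cells, even at low copy, and changing its regulator is worth trying but hasn't been shown to rescue it.

Put GFP in your final cassette and backbone. Compare your strain after 2 h with and without 0.5 µM aTc against empty-vector cells. Use the untreated baseline only if it is near background while treated cells glow.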